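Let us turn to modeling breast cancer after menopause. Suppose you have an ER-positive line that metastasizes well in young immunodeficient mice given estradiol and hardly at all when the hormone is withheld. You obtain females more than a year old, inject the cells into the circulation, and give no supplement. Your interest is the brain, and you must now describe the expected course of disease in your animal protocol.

Plan for substantial disease throughout the body. Write in separate head and body imaging, with humane endpoints for systemic burden, which may arrive before your brain endpoint. You might predict little growth from your young mice, but their result describes those cells in that host. Old animals can support metastases inside and outside the brain without estradiol, even after ovariectomy. With a susceptible line, expect most or all to develop extracranial tumors. We do not know why, and few lines have been examined, so pilot yours in aged mice.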